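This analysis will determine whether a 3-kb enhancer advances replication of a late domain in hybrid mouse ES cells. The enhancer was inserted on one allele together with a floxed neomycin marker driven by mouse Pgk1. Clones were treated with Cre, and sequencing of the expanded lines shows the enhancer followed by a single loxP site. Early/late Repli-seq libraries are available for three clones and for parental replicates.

The marker's promoter matters when the cassette is still present during measurement. Mouse Pgk1 can then advance a late domain by itself, making human PGK with a short transcript the better default. These clones lost the cassette before profiling, so no promoter swap or rebuilding is needed.

We will proceed with the standard allelic comparison. We will calculate log2(early/late) in 50-kb bins, subtract the homolog from the edited allele, and subtract the corresponding parental difference. A reproducible positive shift, assessed per bin and across the domain, will be attributed to the enhancer insertion.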